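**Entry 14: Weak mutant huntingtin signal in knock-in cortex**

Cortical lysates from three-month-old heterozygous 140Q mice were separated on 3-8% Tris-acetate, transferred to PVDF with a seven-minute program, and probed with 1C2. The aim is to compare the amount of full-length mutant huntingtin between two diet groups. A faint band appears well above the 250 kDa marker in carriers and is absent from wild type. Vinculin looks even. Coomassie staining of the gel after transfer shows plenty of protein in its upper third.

The standard response is to keep the reagents and improve the transfer, which can fall short when the target is exon 1-sized huntingtin at endogenous levels. That fragment can escape 1C2 despite its long repeat, and PVDF can lose it. It is better sought with mEM48 on nitrocellulose beside a repeat-matched exon 1 control, near 50 kDa on Tris-glycine gradients or 100 kDa on Tris-acetate for 140Q. Reports on this are inconsistent, so test it with that control if you ever need the fragment.

Here the target is the full-length protein, for which 1C2 and PVDF are suitable. The stained gel shows that large proteins are staying behind, so the standard response applies.

1. Rerun the lysates on the same type of gel.
2. Use a cold overnight tank transfer with reduced methanol.
3. Stain the gel again to confirm that its upper region has cleared.
4. Probe with 1C2, keeping the wild-type lane.
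5. Measure the mutant band within the linear range, normalize to total protein, and compare diets.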